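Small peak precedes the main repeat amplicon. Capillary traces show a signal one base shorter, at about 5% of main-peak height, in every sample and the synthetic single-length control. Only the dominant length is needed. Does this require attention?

No. A consistent 5% peak that also appears in the single-length control is almost certainly an assay artefact, and it won't affect your call of the dominant length. The usual source is polymerase slippage (stutter) in a single-base repeat, although incomplete A addition or a little truncated primer can look the same. You don't need to tell these apart.

Call the main peak and keep the control in each run as your reference for size and background. If the software labels the small peak, set its filter to about 10 to 15% of main-peak height. Look again only if a sample's shorter peak rises well above the control's, bearing in mind that longer repeats naturally stutter more.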